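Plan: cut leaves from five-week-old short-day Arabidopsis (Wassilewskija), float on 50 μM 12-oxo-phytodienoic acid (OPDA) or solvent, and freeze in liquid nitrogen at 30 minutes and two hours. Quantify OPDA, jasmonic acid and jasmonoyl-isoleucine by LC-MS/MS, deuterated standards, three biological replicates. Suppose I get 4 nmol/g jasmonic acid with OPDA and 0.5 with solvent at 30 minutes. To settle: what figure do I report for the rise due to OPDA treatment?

I start with what the leaves experience besides OPDA. Cutting triggers jasmonate synthesis within minutes, and floating adds wetting and handling, so 0.5 nmol/g is probably above the resting level. But the solvent leaves are cut, floated and frozen on the same schedule, so that contribution is already measured in the control.

Would it really cancel? It might not do so exactly, since applied OPDA could compete with wound-derived OPDA for the same enzymes, or stimulate further endogenous synthesis. Yet the whole control signal is only 0.5 against a difference of 3.5. If the background vanished or doubled in treated leaves, the amount attributable to conversion would shift by only 0.5 nmol/g, and it would have to grow eightfold to explain everything. Feedback through newly made biosynthetic enzymes has little time to act in 30 minutes. Any such interaction would also still be an effect of the treatment, and I would need labelled OPDA only to establish exactly which molecules came from the applied compound.

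The other difference is that treated leaves carry OPDA on their surfaces, which the control cannot correct for. This could considerably inflate apparent OPDA uptake, so I would rinse and blot both sets alike. It should not inflate jasmonic acid, which requires enzymatic reduction and β-oxidation inside cells and is measured separately against its own deuterated standard.

I would report a rise of 3.5 nmol/g jasmonic acid due to OPDA treatment at 30 minutes, from 0.5 to 4 nmol/g, or eight times the matched solvent control. The two-hour value should be compared with its own solvent control in the same way.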